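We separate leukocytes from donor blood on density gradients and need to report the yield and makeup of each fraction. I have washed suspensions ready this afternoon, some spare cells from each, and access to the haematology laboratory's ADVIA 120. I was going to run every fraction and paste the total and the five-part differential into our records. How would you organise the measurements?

Take only the total from the analyser, using its baso channel, and multiply that concentration by the suspension volume to get the yield. Determine the makeup from a stained cytospin or by flow cytometry with lineage markers, then multiply each proportion by the yield. Disregard the automated differential, even when it is unflagged. Gentle separation is enough to make neutrophils release myeloperoxidase, and because the ADVIA sorts cells by that enzyme, it reports some of them as monocytes. The baso channel reads nuclear features, so its count remains sound.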